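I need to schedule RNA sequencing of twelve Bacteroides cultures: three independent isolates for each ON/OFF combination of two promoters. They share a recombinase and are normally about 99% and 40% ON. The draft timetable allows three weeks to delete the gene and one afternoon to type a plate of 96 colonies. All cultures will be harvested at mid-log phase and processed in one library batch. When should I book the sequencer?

Batch effects are the familiar hazard, but all twelve libraries will be made together.

What makes the date uncertain is that it depends on finding uncommon states after the process that generates them has been shut off. From then on, each lineage keeps what it had. The search time is set by the rarest state, and repeated finds within one family aren't independent replicates.

For me, the two combinations with the first promoter OFF are each around 0.5%, if the switches are independent. I'd need roughly 600 unrelated deletants to be 95% sure of even one of a given type. That afternoon could leave half the design empty, with the booking already paid for.

I'll rewrite the timetable around one confirmed deletant, in which I restore the recombinase and then remove it again. Carried on a plasmid, the gene can abolish the visible orientation bias, possibly because expression is higher. I can build the replicating shuttle construct while the deletion is under way. After introducing it, I'll keep selection on until PCR, beside the parent and wild type, shows both orientations of each promoter well represented.

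Next I'll passage at least three separate cultures without antibiotic and patch for sensitive clones, leaving slack because I don't know the curing time. I'll type about 30 per culture, enough for a combination at 10%, and take one isolate of each type from each. I'll book once all twelve are plasmid-free and hold their orientations after passage.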